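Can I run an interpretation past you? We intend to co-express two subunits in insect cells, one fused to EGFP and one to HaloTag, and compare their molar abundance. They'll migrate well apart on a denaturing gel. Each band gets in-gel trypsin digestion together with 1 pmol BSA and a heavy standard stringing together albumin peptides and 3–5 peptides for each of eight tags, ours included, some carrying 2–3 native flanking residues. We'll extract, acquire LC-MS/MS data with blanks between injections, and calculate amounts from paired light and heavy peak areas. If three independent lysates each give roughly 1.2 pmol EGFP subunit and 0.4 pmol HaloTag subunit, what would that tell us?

It would tell you that your lysates contain about three molecules of the EGFP subunit for each molecule of the HaloTag subunit.

Each fusion carries one tag, so moles of tag peptide report moles of subunit. The heavy peptides all come from one protein, which fixes their molar proportions, and its albumin peptides calibrate each digest against the same 1 pmol of BSA. Light and heavy partners ionize alike, so differences in peptide response cancel, as does any error in the BSA stock when you take the ratio.

Having native flanks on only some peptides could make their release differ between standard and fusion. With thorough digestion, however, that is usually a modest, peptide-specific effect. Creating a threefold difference would require a large, consistent bias across most of the 3–5 peptides for one tag, which is unlikely.

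You can report roughly 3:1 across three lysates. That describes the abundance of the two subunits in the excised bands, counting both free and assembled copies.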